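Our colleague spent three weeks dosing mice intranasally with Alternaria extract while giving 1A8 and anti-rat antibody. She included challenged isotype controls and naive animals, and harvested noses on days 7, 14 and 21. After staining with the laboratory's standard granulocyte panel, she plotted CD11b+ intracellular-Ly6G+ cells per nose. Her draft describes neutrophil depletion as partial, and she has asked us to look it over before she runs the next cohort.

The word "partial" could describe a modest loss of all neutrophils or the near removal of one population. Nasal neutrophils include Siglec-F+ and Siglec-F− cells, and long courses of these antibodies can reduce the first more reliably than the second. Her plot cannot distinguish these possibilities. She should regate her files if the panel allows, and handle the next cohort as follows.

1. Keep all three groups and harvest days. Continue sampling the nose, because blood, marrow and spleen cannot verify loss of its Siglec-F+ cells.
2. Give fluorescent anti-CD45 intravenously shortly before euthanasia. If extract reaches the lungs, process them separately.
3. Stain surface markers, including Siglec-F, before fixing and permeabilising. Retain the intracellular Ly6G stain, which gets around masking by 1A8.
4. Gate live, single, intravenous-label-negative CD11b+ Ly6G+ leukocytes and divide them using a Siglec-F fluorescence-minus-one control. Eosinophils are Siglec-F+ but Ly6G−. Neither Siglec-F nor CD11c belongs in a dump channel.
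5. Confirm in controls that the Siglec-F+ neutrophils carry more CXCR2, CD11c and CD49d, and less CD62L, than their counterparts.
6. Present counts and percentages for both subsets in each tissue on every day, next to the totals. Express depletion as 100 × (1 − mean treated count / mean isotype count for that day), attach confidence intervals, and judge success subset by subset.

The last step matters most because it determines what she can claim. If one subset persisted, unaltered disease would not rule out its involvement. If disease changed, the depleted subset would be implicated, although an antibody that targets both cannot establish sole responsibility.

She should not assume the answer. Uneven depletion rests on little evidence, results elsewhere are mixed, and both subsets may fall in shorter experiments. Her own counts must show whether it occurs with Alternaria. If her controls have hardly any Siglec-F+ neutrophils, the original plot will lose little information.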